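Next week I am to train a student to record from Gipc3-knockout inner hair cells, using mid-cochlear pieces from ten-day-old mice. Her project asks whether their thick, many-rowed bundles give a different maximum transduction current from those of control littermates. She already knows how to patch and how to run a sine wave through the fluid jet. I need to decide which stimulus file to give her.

The file must put a step toward the tallest row between two identical sine bursts. These mutants look like controls on the first burst and give more current after the step. The sine wave alone probably misses some working channels.

She will be tempted to add pressure, so I will explain that this can split the rows and lose current. She should stop when the peaks flatten, or sooner to keep the bundle intact.

I will have her run this in both genotypes and report both mean currents, plus the second divided by the first.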